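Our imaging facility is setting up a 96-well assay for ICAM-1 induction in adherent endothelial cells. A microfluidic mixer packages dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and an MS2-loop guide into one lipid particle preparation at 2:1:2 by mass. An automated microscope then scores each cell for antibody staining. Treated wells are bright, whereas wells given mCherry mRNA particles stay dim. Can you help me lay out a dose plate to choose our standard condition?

Make MS2-p65-HSF1 (MPH) the variable on this plate, which means preparing three separate particle stocks. Your blend is very rich in MPH, and a surplus can turn on a promoter regardless of targeting. The mCherry particles cannot reveal this, and diluting the blend cannot change its proportions.

1. Per 100,000 cells, fix dCas9-VP64 at 80 ng and guide at 100 ng, scaling to your seeding density.
2. Across columns, supply 100, 30, 10, 3, 1, 0.6, 0.3, 0.1 and 0 ng MPH on the same basis. Reserve an untreated column.
3. Give half the rows the ICAM-1 guide and half a scrambled guide with MS2 loops.
4. Using one intensity threshold, calculate targeting minus scrambled percent positive for each column.
5. Keep the smallest MPH amount giving nearly the widest gap with scrambled staining close to untreated.
6. Return to single-particle packaging at that ratio and vary the total dose, retaining scrambled wells.

The 0.6 ng column approximates the recommended starting mass ratio, 0.8 : 0.00625 : 1 (dCas9-VP64 : MPH : guide). Support for it comes from T cell reporters, so endothelial cells may favour another column.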